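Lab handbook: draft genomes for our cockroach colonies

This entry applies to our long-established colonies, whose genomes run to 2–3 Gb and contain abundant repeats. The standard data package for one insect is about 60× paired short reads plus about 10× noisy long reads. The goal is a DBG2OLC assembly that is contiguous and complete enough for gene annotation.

Steps 2 and 3 matter most. Contigs serve to detect overlaps between long reads, and including misleading ones can shorten and fragment the assembly.

1. Make unscaffolded contigs with SparseAssembler and tabulate their lengths and depths, which indicate their reliability.

2. Plot depth against length and identify the single-copy band containing the long contigs. Nominal coverage will mislead you, because reported depth is often k-mer depth, approximately C × (L − k + 1)/L for trimmed coverage C, read length L and assembly k-mer size k.

3. Select contigs exceeding about 300 bp within the band, starting at 0.5–1.5 times its centre and refining from the plot. Deeper contigs tend to be collapsed repeats that connect unrelated reads, shallower ones are often errors, and tiny ones have few useful k-mers. Try a lower floor for heterozygous insects or males, whose single X has half depth.

4. Accept a drastic reduction. Most contigs and some 40% of bases may go, but long reads can bring that sequence back.

5. Give DBG2OLC the selected contigs and long reads of at least 1 kb, beginning with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. These settings are meant for low coverage, so leave chimera removal on.

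6. Repeat with all contigs and identical settings. Evidence for filtering is thin and does not establish better structural accuracy, so measure your own gain. Then vary cutoffs and parameters, judging N50 and total length together. Set `LD 0` whenever contigs change, because the compressed reads depend on them.

7. Run consensus with the same contigs used for assembly, then polish with short reads to correct remaining errors.

8. Check BUSCO recovery and map the short reads back, since misjoins and duplication can inflate size statistics. Look for high proper pairing and unimodal depth and insert sizes. Repeats will remain incomplete, so a gene-rich draft may fall well short of the genome size.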